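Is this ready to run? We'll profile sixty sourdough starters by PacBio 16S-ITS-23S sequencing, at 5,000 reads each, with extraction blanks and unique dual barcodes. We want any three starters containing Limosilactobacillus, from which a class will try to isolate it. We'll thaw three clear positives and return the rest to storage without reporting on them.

**Best answer:** You're screening mixtures through one procedure, and sequences that it recovers badly can look absent. With these long amplicons, a genus at a tenth of the community can yield no reads while showing up in other samples, so neither depth nor positives justify a ceiling. Reports from different labs are mixed, and anyone claiming absence should check with different primers.

To mislead you, though, a missed starter would have to count as evidence. You need any three positives and will say nothing about the rest. Dropout might shorten your list, but it can't put a false entry on it.

Go ahead as written. Choose three starters with plenty of Limosilactobacillus reads, clearly above the blanks, and plate from those.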